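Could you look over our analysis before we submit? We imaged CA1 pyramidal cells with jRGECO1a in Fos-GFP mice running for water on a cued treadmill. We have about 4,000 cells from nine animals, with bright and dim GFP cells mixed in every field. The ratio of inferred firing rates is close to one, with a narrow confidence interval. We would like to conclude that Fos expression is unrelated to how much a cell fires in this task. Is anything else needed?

Hold that conclusion until you know how much signal one spike produces in each group. For identical triggered spikes in slices, Fos-induced CA1 pyramidal cells give smaller calcium transients than non-induced cells, while looking similar in kinetics and intrinsic electrophysiology. Your pipeline probably misses more of their spikes, so a ratio near one points towards extra firing or a different pattern in the bright cells. Mixed fields and thousands of cells leave that bias intact.

This expectation rests on limited slice work in one reporter line, and there is no correction factor to borrow. Here is how to get your own.

First, express jRGECO1a exactly as you did for the treadmill experiment, cut slices, and make current-clamp recordings from adjacent bright and dim cells while imaging.

Second, drive single spikes and bursts with known counts. Compare the groups' peak ΔF/F, integrated ΔF/F and decay for each count.

Third, divide the bright cells' integrated signal per spike by that of the dim cells. This number, g, matters most to your conclusion.

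Fourth, provided signal grows roughly in proportion to spike count, take the bright-to-dim ratio of integrated ΔF/F per second on the treadmill and divide it by g. Purely as arithmetic, equal signals with g = 0.75 would mean a third more spikes. Carry the uncertainty through across mice, and quote a range if g changes with burst size.

Fifth, bring the calibration traces to your in vivo noise level and pass them through your pipeline. Compare the share of spikes recovered per group, since small transients may fall below threshold.

In the paper, show transient rate, amplitude, duration and integral individually. If you submit uncalibrated, write: "Inferred rates were comparable, but Fos-induced cells give smaller spike-evoked transients ex vivo, so their true rates may be higher." Only electrical recordings during behaviour can separate more spikes from differently arranged spikes.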